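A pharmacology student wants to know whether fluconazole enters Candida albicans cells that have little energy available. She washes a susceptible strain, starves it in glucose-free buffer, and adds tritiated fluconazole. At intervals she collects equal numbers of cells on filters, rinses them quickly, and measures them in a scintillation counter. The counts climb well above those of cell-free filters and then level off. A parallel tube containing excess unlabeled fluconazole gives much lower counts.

Keep the starved-cell design and analyze the counts in the ordinary way.

**Question 1. When would loading an azole in buffer give a misleading answer?**

It misleads when a coumarin-tagged azole is viewed by fluorescence after washing. Even susceptible C. albicans can stay dark in PBS, with or without glucose, and so appear resistant. Those probes need rich medium, probably because visible accumulation depends on growth.

**Question 2. Which fact removes that concern here?**

She is counting radiolabeled fluconazole. A radiotracer can detect uptake too slight to see under a microscope, and her signal already exceeds the blanks. Moving to rich medium would also restore the energy supply that she deliberately removed.

**Question 3. How should she calculate and interpret uptake?**

She should subtract the filter blank, correct for counting efficiency, and divide by specific activity and cell number. She can then plot drug per cell against time, using the tube with unlabeled drug to estimate nonspecific signal. If independent cultures agree, the data support fluconazole uptake by starved cells.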